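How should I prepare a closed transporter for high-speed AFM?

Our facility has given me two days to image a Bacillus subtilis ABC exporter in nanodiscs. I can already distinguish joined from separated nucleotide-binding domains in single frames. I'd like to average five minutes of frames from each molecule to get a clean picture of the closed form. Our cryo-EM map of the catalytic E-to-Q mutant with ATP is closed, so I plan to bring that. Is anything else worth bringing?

Best answer: Bring wild type and vanadate too. Freezing counts how many particles are closed at one instant, whereas your average needs the same particle to remain closed. E-to-Q slows hydrolysis, but the domains can still part without hydrolyzing anything. Some transporters become very long-lived with this mutation, while others, such as bovine MRP1 in detergent, open about as soon as wild type does. With a half-minute lifetime, essentially every five-minute average would include open frames.

Run the mutant alongside wild type with and without 1 mM orthovanadate. Keep 5 mM Mg-ATP and saturating substrate in the chamber, and let the closed fraction settle. Check that fraction first, as vanadate doesn't close every transporter.

Then follow individual particles and estimate τ as total observed closed time divided by the number of openings. A particle that detaches contributes time but no opening. Repeat at gentler tip force to check that scanning isn't driving the events.

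Choose a condition that clearly outlasts untreated wild type. The fraction surviving your window is exp(−300 s/τ), so getting half takes about 430 seconds. Failing that, average only closed stretches.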